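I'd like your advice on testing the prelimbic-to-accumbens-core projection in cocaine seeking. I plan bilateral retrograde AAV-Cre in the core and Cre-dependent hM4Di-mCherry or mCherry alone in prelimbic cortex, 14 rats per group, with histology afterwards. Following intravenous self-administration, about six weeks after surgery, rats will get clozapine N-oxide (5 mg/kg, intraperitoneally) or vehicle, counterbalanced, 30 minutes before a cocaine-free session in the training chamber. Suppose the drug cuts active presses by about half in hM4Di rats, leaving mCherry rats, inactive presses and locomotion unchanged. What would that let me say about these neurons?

The natural reading is that activity in prelimbic neurons projecting to the accumbens core supports cocaine seeking. Retrograde Cre restricts hM4Di to cortical cells with axons at your core injection site, six weeks is ample for expression, and pressing falls only when receptor and ligand are both present.

The main thing that could undo this is the ligand. Clozapine N-oxide is partly converted to clozapine in rats, and at 5 mg/kg one might worry that it reduces motivation or movement through native receptors. If that explained a halving of active presses, however, the mCherry rats should show it too, since they have the same surgery, cocaine history and dose. They do not. Any clozapine acting through hM4Di is still engaging the cells you intended to inhibit. Unchanged locomotion and inactive pressing also argue against general motor impairment, and counterbalancing keeps extinction across the two tests from masquerading as a drug effect.

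So the straightforward interpretation holds. Support it with the virus-by-treatment interaction on active presses, treating drug versus vehicle as a within-rat factor, and show the individual paired values alongside your maps of expression. Because systemic dosing inhibits the whole neuron, including any collateral outputs, the cells defined by this projection are the right subject for your sentence. A halving shows that they make a substantial contribution, while the remaining presses could reflect either incomplete inhibition or other circuits.

With placements confirmed, you can write: "Chemogenetic inhibition of prelimbic neurons projecting to the nucleus accumbens core reduced cocaine seeking by about half, without affecting inactive pressing or locomotion, indicating that their activity is required for the full expression of seeking in the drug-associated context."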